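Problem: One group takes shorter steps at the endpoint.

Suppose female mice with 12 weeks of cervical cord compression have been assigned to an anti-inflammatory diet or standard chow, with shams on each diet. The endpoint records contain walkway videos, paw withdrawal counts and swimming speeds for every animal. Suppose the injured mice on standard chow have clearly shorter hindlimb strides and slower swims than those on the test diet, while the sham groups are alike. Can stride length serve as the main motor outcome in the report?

The telling detail is that the group with shorter strides also swims more slowly. An independent test of performance already ranks these animals in the same order as the walkway.

Trouble arises when those rankings part company. In female mice after 12 weeks of neck cord compression, Mir21 knockouts take shorter hindlimb strides than wild types while swimming faster and staying longer on a rotating rod. Stride length alone labels the better performers as worse. A diet aimed at inflammation would be a reason to look for such a conflict, but your records already contain the comparison, and the conflict is absent. That holds regardless of what causes the knockouts' short steps.

Proceed with the ordinary analysis.

1. Code the videos so that the scorer does not know the diet or surgery.
2. Select continuous crossings, leaving out those in which the mouse stops, rears or turns. Apply the same rule to every group.
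3. Using the walkway's distance calibration, measure from one placement of a hind paw to the next placement of that same paw.
4. Compare strides at matched walking speed, because stride length changes with pace.
5. Average the accepted strides for each mouse. The animal is the unit of analysis, and its individual steps are not independent replicates.
6. Compare the injured diet groups, giving the difference and its confidence interval. Show the shams beside them so that readers can see the size of the injury effect.
7. Present the existing swim speeds as supporting evidence of better performance on the test diet, and include the withdrawal counts as the sensory result.

There is no disagreement here for an analgesic experiment or additional rod training to resolve. Keep stride length as the main motor outcome and write up the comparison.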